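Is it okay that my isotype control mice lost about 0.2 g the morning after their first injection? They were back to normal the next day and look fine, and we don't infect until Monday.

Yes, that's fine. A 0.2 g dip is about 1% of an adult mouse's weight, well within normal daily variation, and handling or an injection can easily cause it. Since they bounced back and look well, carry on with your dosing schedule and infect on Monday as planned.

Weigh them at about the same time each day, because they are heavier after feeding overnight, and use Monday's weight just before infection as your baseline. I'd only look into it if a mouse kept losing weight over successive days, dropped around 5% or more before infection, or looked hunched or ruffled.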